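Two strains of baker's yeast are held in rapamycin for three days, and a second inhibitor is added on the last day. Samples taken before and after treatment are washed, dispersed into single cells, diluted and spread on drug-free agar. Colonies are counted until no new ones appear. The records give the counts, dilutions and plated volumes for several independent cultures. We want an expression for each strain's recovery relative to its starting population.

A hasty estimate would overstate recovery if it counted dye-excluding cells, since arrested cells can look intact yet never divide. Here the counts are colonies, so every scored survivor has already regrown, and the usual calculation holds.

Suppose a culture contains N cells per mL that can form colonies. Plating v mL after a D-fold dilution gives an expected count of C = Nv/D. Hence N = CD/v, and relative recovery is S = N(after)/N(before), for equal culture volumes. Calculate S for each independent culture and compare the strains as usual.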